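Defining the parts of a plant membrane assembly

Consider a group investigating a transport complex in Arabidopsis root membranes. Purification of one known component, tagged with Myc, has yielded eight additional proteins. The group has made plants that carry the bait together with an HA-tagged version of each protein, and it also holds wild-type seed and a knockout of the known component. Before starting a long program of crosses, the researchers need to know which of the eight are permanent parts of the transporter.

Most workers would begin by precipitating each candidate and keeping those that bring back the bait. Success in this test is useful support, but failure is uninformative. Authentic subunits can co-precipitate in a single direction, possibly because a tag is inaccessible or capture disturbs the assembly, and the rule can reject most of a complex. A sounder procedure gives priority to migration on native gels.

First, solubilize crude root membranes under mild conditions that yield a sharp bait band. Run the candidates alongside the bait and detect both tags. The procedure is unsuitable for complexes that fall apart during electrophoresis.

Second, probe wild-type membranes with each antibody. Anti-HA can recognize large endogenous material, which would make all eight candidates seem to travel together.

Third, carry out controlled immunoprecipitations in both directions. Use roughly 1% of the input, reserve 3–10% of the eluate for the captured protein, and devote the remainder to its partner.

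Fourth, follow any missing candidate and the bait through a detergent dilution series. Even a crisp band may represent a complex that has shed a subunit. Less detergent should always be tried before exclusion, demotion or tagging of the opposite terminus.

Fifth, classify the proteins. Reproducible co-migration plus specific precipitation either way is grounds for acceptance. Co-migration by itself is provisional, while precipitation by itself, after titration, indicates association. Bystanders such as ribosomal proteins can accompany a bait.

Finally, examine doubtful candidates in the knockout background for a lost native band or lowered abundance. Both native and denaturing blots are needed, because a displaced subunit may persist at its normal level. Unexpected localization does not disqualify a candidate, nor does unchanged migration of the complex when that candidate is deleted.

These criteria rest on few complexes, experience elsewhere is mixed, and a tightly bound client may satisfy them. Check their performance in your own material, ideally with an established subunit and an unrelated membrane protein.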